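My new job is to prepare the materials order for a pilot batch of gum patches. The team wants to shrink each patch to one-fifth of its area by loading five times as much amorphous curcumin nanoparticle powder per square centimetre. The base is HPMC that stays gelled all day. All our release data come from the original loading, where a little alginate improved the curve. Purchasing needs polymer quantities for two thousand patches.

A gel that lasts all day, packed with more amorphous drug, worries me. Curcumin may precipitate before escaping, so each square centimetre could release less than it does now, even before we shrink the patch. I cannot rely on alginate's benefit carrying over, or on changing plasticizer. The evidence is slim, so I will hold the order and measure released mass at both loadings, alongside a high-load film in faster-disintegrating hydroxypropyl starch. If HPMC falls short and starch delivers, I will order starch, calculating patch area from its measured release.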